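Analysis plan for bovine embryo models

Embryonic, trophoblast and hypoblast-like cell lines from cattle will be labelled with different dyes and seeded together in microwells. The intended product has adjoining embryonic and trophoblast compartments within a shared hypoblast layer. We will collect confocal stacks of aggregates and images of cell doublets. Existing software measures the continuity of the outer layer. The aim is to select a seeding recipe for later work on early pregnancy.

Select the hypoblast dose by whether it preserves embryonic–trophoblast contact while eventually covering both compartments. Continuity alone is unsuitable, because a perfect layer around only the embryonic cluster is a failure.

1. Rank the adhesions. We will measure contact angles for all three unlike pairs after one hour together, taking larger angles to suggest stronger binding.

2. Identify competition. If hypoblast binds embryonic cells more strongly than trophoblast does, it must be too scarce to cover them during sorting. Otherwise it can occupy the whole surface and exclude trophoblast. Cell number alone could then change the arrangement.

3. Titrate hypoblast. This is the main comparison. We will hold embryonic cells at six and trophoblast at fourteen per microwell, and test means of three, five, seven and ten hypoblast cells. These numbers are borrowed from mouse models, where about five permit contact and about ten can block it. That evidence gives no precise threshold and other labs' findings are mixed, so the operator must verify the effect in these lines.

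4. Image on days 1 and 3. Partial hypoblast coverage confined to the embryonic cluster on day 1 will count as a normal intermediate. Complete enclosure will be flagged as possible excess. Mouse cells largely stop sorting within a day, so we will not rely on longer culture for rescue.

5. Score each aggregate. We will record direct contact and whether hypoblast surrounds both compartments, the embryonic compartment alone, or neither. Split compartments will be counted separately, since they may reflect variable cadherin expression.

6. Choose the recipe. For each dose and independent repeat, we will divide aggregates with single, touching, jointly coated compartments by all aggregates scored, and adopt the dose with the best consistent fraction. Random loading will produce some failures at every dose. Any change in embryonic cell number, cell size or order of addition will require a new titration.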